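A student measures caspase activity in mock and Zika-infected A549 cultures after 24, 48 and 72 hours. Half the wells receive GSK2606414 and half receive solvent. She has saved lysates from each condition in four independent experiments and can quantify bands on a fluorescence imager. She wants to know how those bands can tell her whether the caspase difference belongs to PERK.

Begin with what produces a band. Phospho-IRE1α signal is approximately a × N × f, where N is the IRE1α loaded, f is its phosphorylated fraction and a is a detection constant. Total signal is b × N, with its own constant b. Their ratio is therefore R = (a/b) × f.

On the same blot, the constants cancel between treatments, giving percent inhibition = 100 × (1 − R with drug / R with solvent). Errors tend to multiply, so compare log R, paired by experiment. Inspect totals too, since a shrinking denominator raises R.

Nothing makes the drug's effect on f constant over time. In this system, expect little change at 24 hours but a partial fall at 48 and 72. That expectation has limited support, and her replicates will test it.

Nor must downstream output track f. ATF4 and spliced XBP1 fade while sensor phosphorylation persists. It follows that every harvest needs both IRE1α measurements alongside PERK, whose slower band vanishes on inhibition.

If both sensors respond, she should titrate, although the effects are unlikely to separate. These ratios cannot distinguish crosstalk from off-target action, so attributing the caspase difference then requires PERK depletion or an unrelated inhibitor.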